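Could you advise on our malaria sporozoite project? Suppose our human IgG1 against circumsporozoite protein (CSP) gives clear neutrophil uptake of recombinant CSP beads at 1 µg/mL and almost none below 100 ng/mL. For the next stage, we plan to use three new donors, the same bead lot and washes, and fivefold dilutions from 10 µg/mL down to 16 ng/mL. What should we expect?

You are carrying over a dose range established on purified antigen, which can be risky. A molecule removed from its natural surface may lose contacts or organisation, and so seem a poorer partner than it is. With CSP, antibodies that fade out on beads at 100 ng/mL can promote robust uptake of live sporozoites at 5 ng/mL, possibly because the native coat presents antigen more densely. That is why live titrations belong in the low ng/mL range.

For that gap to appear, however, the target has to change from bead to parasite. Yours is the same bead lot, handled the same way. Expect clear uptake at 10 and 2 µg/mL, a decline around 400 ng/mL and little at the lowest two doses, with some variation among donors. Run the series as written.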